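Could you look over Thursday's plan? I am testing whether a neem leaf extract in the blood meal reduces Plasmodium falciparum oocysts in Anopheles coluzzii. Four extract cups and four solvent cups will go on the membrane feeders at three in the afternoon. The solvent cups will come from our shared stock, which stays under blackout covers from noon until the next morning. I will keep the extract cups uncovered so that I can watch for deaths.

Handle all eight cups alike. In this mosquito, dark enclosure before, through and after a P. falciparum feed produces more infections and higher oocyst counts than normal lighting, even with a shared feeding time and no measurable difference in meal size. Your comparison would be confounded, and the extract could look effective while doing nothing. Use the same containers, light and covers for both groups at each of those stages. Since you need to watch for deaths, take the solvent cups out of the blackout routine and keep them beside the extract cups throughout.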